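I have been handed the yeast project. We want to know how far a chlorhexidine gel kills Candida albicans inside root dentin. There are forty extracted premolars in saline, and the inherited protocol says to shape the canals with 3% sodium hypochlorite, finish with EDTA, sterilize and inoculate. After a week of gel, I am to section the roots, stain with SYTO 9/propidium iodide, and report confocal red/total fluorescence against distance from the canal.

The hypochlorite has to go. It degrades collagen, EDTA worsens the erosion, and the damaged dentin can stain red with no cells present. That color fades outward, so I would credit my gel with a killing gradient I had created during shaping. Thiosulfate would not repair the matrix.

I will shape with saline, sonically activate 17% EDTA for the shortest time that opens the tubules in a pilot, and rinse with ultrapure water.

Evidence for the artifact is mostly qualitative, so I need my own check. Alongside untreated roots with and without yeast, I will give uninoculated roots the full gel treatment, matching microscope settings, depths and root levels. At high magnification I will accept cells within tubules and reject rings or diffuse glow. Those rules should find almost nothing dead in yeast-free roots. Otherwise, I will call the fluorescence confounded and use culture.

Then I can report the killed area minus the lumen, together with how often green cells persist inside it. Both are exploratory, particularly for yeast.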